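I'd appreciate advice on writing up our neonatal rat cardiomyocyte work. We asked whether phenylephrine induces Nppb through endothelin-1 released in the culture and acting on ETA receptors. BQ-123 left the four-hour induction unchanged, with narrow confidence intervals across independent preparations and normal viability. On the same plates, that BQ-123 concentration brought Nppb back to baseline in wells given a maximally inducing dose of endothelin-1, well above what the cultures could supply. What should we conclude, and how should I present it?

You can read this as an ordinary negative result. Antagonist experiments mislead when blockade is checked on a different transcript, while the gene under study is sensitive enough to stay saturated by residual signaling. Your endothelin-1 wells show blockade of Nppb itself, against a challenge exceeding endogenous exposure, so no further titration is needed.

Plot vehicle, phenylephrine and endothelin-1 with and without BQ-123, and give the antagonist's effect with its confidence interval. State that the data support ETA-independent induction of Nppb by phenylephrine at four hours under your culture conditions.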